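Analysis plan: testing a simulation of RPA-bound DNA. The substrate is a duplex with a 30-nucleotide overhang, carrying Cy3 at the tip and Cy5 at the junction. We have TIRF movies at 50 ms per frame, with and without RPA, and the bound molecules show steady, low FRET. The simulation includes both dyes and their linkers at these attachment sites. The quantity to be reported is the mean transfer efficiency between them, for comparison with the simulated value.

A hasty report might reject these data as inconclusive because only one acceptor position was used. That objection applies when low FRET is offered as proof that an overhang never loops, since the tip could approach the duplex away from the acceptor. Such a claim calls for additional positions. Our endpoint, however, is transfer between the two labeled sites themselves, and an approach elsewhere would not invalidate it. We will therefore use the existing construct.

1. We will retain molecules with single-step bleaching and correct for background, donor leakage, direct acceptor excitation and detection efficiency.
2. We will calculate E = IA/(IA + ID) from the corrected acceptor and donor intensities, using bare DNA to confirm the shift on binding.
3. We will average within each molecule and then across molecules, estimating uncertainty from independent preparations.
4. We will convert each simulated separation r using E = 1/[1 + (r/R0)^6], where R0 is the Förster radius, and compare the means, allowing for uncertainty in dye orientation.

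The conclusion will concern this dye pair only.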